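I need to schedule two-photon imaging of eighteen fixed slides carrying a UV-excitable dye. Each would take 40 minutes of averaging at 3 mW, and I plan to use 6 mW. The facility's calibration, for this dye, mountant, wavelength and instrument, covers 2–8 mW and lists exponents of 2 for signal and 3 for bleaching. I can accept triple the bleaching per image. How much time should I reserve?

A cubic law makes me pause, because a rule from one class of material misdescribes another. Mounted DAPI near 590 nm has a bleaching exponent no higher than 2, so tripling power should fade it 3–9 times faster, not 27.

That mistake requires the exponent to come from somewhere else, though. Mine belong to this very preparation, and both powers fall inside the calibrated range.

The standard arithmetic therefore holds. Doubling power gives four times the signal and eight times the fading rate, so bleaching per image doubles, which I can accept. I'll reserve ten minutes per slide: three hours, plus slide changes.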